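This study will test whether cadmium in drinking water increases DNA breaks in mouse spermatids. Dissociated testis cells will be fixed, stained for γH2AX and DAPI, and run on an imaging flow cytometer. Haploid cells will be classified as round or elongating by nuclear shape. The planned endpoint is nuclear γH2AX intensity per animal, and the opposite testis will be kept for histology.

Acrosomes adjoin spermatid nuclei, so flat images superimpose them. Anti-γH2AX may bind acrosomes, although this remains unconfirmed and round-spermatid findings vary between laboratories. No-primary and sex-body controls cannot detect such binding.

We will therefore add peanut agglutinin and check each stage for overlap in confocal sections. Only populations showing overlap will be scored as DAPI minus the blur-dilated acrosome mask, with inseparable cells reported as unscorable. Others will retain whole-nucleus scoring. Because elongating spermatids normally contain genuine γH2AX, we will verify differences in step-matched sections, adding an independent antibody and TUNEL.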